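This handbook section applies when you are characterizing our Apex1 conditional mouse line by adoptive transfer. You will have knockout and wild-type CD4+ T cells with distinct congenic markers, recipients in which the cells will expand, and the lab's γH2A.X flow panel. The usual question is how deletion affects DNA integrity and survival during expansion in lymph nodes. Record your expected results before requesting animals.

Healthy T cells become strongly γH2A.X-positive when they proliferate. The stain follows replication and repair signaling, so reading it as a lesion count can make Apex1 knockouts appear protected.

1. Ask whether the enzyme makes or resolves breaks, and whether mutants will keep cycling. Apex1 cuts at abasic sites and supports proliferation. Predict wild type above knockout for γH2A.X, with fewer divisions, more lesions and more death in knockouts.
2. Stain naive and two-day-activated wild-type cells. Activation alone raises the signal severalfold, and you need to see that baseline.
3. Co-transfer equal numbers of cells labeled with a division dye, so both genotypes share an environment. Harvest around days five to nine. Within each host, divide knockout intensity by wild-type intensity, expecting a value below one.
4. Recalculate within matched division and DNA-content gates. A vanishing gap points to reduced cycling, while a persistent gap makes reduced repair signaling more plausible.
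5. Sort by genotype and division number around days four to five, and measure abasic sites with an aldehyde-reactive probe. This is the essential companion assay, because it detects lesions that leave the backbone intact. Expect the greatest excess beyond two divisions.
6. Stain for cleaved caspase-3 and annexin V around day five. Weak γH2A.X with abundant lesions and apoptosis indicates failed repair.
7. Re-express Apex1 to test causality. Full-length and redox-dead versions should restore proliferation and clear lesions. The endonuclease-dead version should fail, because repair requires cutting.

The supporting evidence is limited and other labs' results are mixed, so verify the direction in your first cohort. The roles of lost incision, reduced cycling and selective death have not been separated, and applying the prediction to spleen is an extrapolation. Reassess it for other cell types, drug-induced damage or later repair defects, where persistent breaks can raise γH2A.X.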